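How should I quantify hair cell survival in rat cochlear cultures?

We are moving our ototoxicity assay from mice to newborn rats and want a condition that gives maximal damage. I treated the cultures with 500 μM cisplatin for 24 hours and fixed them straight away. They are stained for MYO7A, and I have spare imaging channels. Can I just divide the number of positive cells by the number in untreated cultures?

Add phalloidin and DAPI, and count every bundle or cuticular plate with an intact nucleus beneath it, even if MYO7A looks blank. Divide that by the equivalent control count.

In newborn mouse tissue, your exposure can nearly erase MYO7A staining while leaving the hair cells in place, probably by blocking protein synthesis. The signal largely returns after a drug-free day. Your "maximal damage" condition could therefore be full of surviving cells. Rats may differ, so give some cultures 24 hours in fresh medium and see whether staining rebounds while structural counts hold.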